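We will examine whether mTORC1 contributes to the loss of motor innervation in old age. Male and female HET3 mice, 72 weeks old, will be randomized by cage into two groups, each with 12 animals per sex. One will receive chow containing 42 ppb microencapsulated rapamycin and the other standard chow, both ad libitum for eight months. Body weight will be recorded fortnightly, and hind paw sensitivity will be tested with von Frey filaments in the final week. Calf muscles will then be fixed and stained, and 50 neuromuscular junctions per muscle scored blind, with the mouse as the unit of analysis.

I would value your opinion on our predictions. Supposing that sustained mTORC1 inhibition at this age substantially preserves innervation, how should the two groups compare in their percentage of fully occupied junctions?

Let's imagine we finish with indistinguishable groups and conclude that mTORC1 doesn't matter. Randomization, blinding and staining could all look fine, because none shows whether the drug inhibited its target. Body weight and von Frey responses wouldn't establish that either, so we work backwards to the dose.

Could freely eaten chow deliver too little to old mice? The route itself is sound, since encapsulation protects rapamycin and old mice absorb it. But the usual concentrations are 14 to 42 parts per million, and our plan says 42 parts per billion. That is 42 micrograms per kilogram of food. A 35 g mouse eating roughly 4 g daily gets about 0.17 micrograms, or 5 micrograms per kilogram of body weight, against roughly 5 milligrams per kilogram on the 42 ppm diet.

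For our experiment to work, a thousandth of that established dose would have to sustain meaningful mTORC1 inhibition. That is very unlikely, and eight months of feeding won't close the gap, because drug levels reach a steady state early.

As written, then, we should expect about the same percentage of fully occupied junctions in both groups, with similar age-related loss, even if the hypothesis is true. We should check whether ppb is a typo and specify 42 ppm active rapamycin, with empty capsules in the control chow. Early measurements of blood rapamycin, and of tissue phospho-S6 in a few extra mice, would confirm exposure and inhibition. With that correction, your supposition predicts a clearly higher percentage in treated mice.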